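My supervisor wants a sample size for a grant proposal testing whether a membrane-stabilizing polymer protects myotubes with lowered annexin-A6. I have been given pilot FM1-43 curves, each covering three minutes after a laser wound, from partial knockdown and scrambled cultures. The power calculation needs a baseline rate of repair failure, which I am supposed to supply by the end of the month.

I should get that baseline from a new pilot scoring cell loss at one hour. Short curves can leave around half of depleted cells unresolved, making my sample size depend on an arbitrary cutoff. I will start differentiation before adding shRNA, to preserve fusion, then map myotubes on a grid, wound them, and divide those later missing by the total wounded. This proxy has not held up in every laboratory. Before relying on it, I will test survivors' viability and confirm that unwounded cells stay attached, with and without polymer.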